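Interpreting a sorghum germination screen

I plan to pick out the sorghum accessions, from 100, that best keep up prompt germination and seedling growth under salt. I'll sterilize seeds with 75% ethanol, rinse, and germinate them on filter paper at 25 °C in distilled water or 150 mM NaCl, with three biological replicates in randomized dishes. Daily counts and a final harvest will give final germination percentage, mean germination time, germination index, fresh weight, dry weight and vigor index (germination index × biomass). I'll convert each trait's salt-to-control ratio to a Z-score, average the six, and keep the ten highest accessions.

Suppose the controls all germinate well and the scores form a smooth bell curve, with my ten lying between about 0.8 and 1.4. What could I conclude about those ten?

I'm comparing each accession with itself in water, so baseline differences in seed size and speed should largely cancel. Good control germination also removes the worry of tiny denominators. But does a high ratio mean the same thing for all six traits?

For five, it means performance was maintained. For mean germination time, it means salt caused more delay. An accession slowing from two days to four scores 2.0, while one slowing to 2.2 days scores 1.1. Z-scoring removes scale but preserves direction, so the average as written rewards the slower accession on that trait.

Would the other five wash this out? Only partly. An accession one standard deviation better than average for delay loses 0.17 points when it should gain 0.17. That error of 0.33 is over half the spread of the selected ten, and neighbors near the cutoff will be much closer together than that. Since germination index falls as delay rises, the reversed term also cancels much of that index's contribution. The scores could form a smooth bell curve either way.

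I also wonder whether another trait mix would pick different winners, since vigor index reuses germination index and biomass. It could swap some borderline accessions, but these related traits all address the stated goal, so I see that as an ordinary weighting choice.

I would conclude that these ten probably retain biomass and final germination better than average, but are unlikely to be exactly the ten that best maintain prompt germination and growth. Some delayed accessions have probably displaced faster ones. Multiply the Z-score for the mean germination time ratio by −1, average again and rerank, which needs no new experiment. The revised ten will be candidates for relative tolerance to 150 mM NaCl at germination and early seedling growth.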